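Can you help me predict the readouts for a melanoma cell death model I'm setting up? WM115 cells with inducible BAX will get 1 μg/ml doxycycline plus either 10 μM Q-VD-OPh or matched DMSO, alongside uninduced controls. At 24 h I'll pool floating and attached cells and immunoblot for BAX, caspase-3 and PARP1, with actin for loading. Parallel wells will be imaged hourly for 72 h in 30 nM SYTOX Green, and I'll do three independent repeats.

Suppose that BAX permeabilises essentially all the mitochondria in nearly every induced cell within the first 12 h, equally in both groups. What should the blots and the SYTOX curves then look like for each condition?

You should expect rapid apoptosis with doxycycline plus DMSO, and delayed death without caspase substrate cleavage when Q-VD-OPh is present.

Could the inhibitor itself cause that later death? It would have to be appreciably toxic at 10 μM, a routine and generally well-tolerated concentration. Q-VD-OPh is also less prone to off-target effects than zVAD-fmk. Meanwhile, near-complete mitochondrial permeabilisation is enough to kill these cells through loss of respiration and metabolic decline, so inhibitor side effects are unlikely to alter the pattern.

The straightforward prediction holds. At 24 h, uninduced cells should show basal BAX, procaspase-3 at about 32 kDa and full-length PARP1 at 116 kDa. Doxycycline plus DMSO should give strong BAX, reduced procaspase-3, cleaved caspase-3 at 17/19 kDa and the 89 kDa PARP1 fragment. With Q-VD-OPh, BAX should be similarly induced, but PARP1 should remain largely intact, with little or no mature caspase-3, although a partially processed band may appear. Actin should be broadly even.

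SYTOX should stay low in uninduced wells. In apoptotic wells it should rise some hours after permeabilisation, as membranes fail, and plateau at roughly 24–48 h. With Q-VD-OPh, the rise should be later and shallower, mainly over roughly the second and third days, and it may still be climbing at 72 h.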